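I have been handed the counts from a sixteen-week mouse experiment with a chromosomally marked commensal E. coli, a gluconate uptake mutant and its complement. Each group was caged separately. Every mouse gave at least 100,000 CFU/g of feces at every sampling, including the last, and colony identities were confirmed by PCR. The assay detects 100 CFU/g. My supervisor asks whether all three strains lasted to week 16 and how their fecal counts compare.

Can pellets answer this? They become misleading when a strain drops below detection and someone reads that as clearance. It may still be living in the intestine months later, and I would then need separately plated gut segments to judge carriage or rescue.

Here there are no negative samples to interpret. Every animal stayed at least a thousand times above the limit, and the colonies are the right strains. Steady shedding at that level for sixteen weeks shows that the bacteria are still there. The ordinary fecal analysis will do, and I do not need dissections for this question.

I will check the arithmetic first: CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × pellet mass). Then I will plot each mouse's log counts over time and compare the groups at week 16 with Kruskal–Wallis and Dunn's tests, noting which mice shared cages. I will not treat a nonsignificant difference as equivalence.

My report will say that all three strains persisted to week 16 and give their fecal loads.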